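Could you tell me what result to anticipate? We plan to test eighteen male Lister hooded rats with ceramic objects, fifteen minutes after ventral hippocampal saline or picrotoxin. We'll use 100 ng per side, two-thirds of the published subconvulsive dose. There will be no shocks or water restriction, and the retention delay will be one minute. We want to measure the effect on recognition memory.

Your safety margin is measured from a ceiling set in other animals. If that ceiling is too high, a fraction of it may still disrupt behaviour, and a subject that studies less will seem to remember less. Your rats will meet the objects with the drug active, so any fall in novelty preference could exaggerate the memory loss.

In fact, 100 ng, like 150 ng, can cause wet dog shakes in most rats, occasional convulsions and reduced sample exploration, even under gentle conditions. Signs emerge within 5–30 minutes, overlapping your session. They and poor sampling would be prime suspects for any deficit, although causation isn't established. Nor does the short delay guarantee normal performance, as dorsal hippocampal inactivation can impair it at one minute.

Experience elsewhere is mixed, so check with a pilot and go lower if you see signs. Watch continuously from infusion, and decide beforehand to exclude rats that convulse or explore for under five seconds in either phase. Milder signs survive those rules, so see whether the deficit tracks them, and compare sampling between treatments before calling anything forgetting.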